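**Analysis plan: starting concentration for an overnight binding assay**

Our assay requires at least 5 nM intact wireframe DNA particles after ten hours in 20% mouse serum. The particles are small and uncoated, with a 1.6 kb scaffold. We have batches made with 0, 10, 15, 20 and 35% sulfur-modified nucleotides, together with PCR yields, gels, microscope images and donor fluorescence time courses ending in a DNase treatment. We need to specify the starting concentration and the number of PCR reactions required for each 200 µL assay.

These data arise when α-thio-dNTPs replace an equal share of all four nucleotides in asymmetric PCR, placing phosphorothioate linkages in the scaffold. The purified strand is folded with staples, and serum nucleases gradually separate the dyes on the particle, weakening energy transfer.

The budget depends chiefly on choosing the right batch. Taking the most substituted scaffold that amplifies well would overstate protection, because assembly breaks down sooner than amplification. Folding is impaired near 35% and poor near 50%, and defective particles are readily digested. Additional staples will not be treated as a remedy.

1. We will first compare each batch with the unmodified control by gel and microscopy, and set aside any with more unfolded scaffold.
2. At each time point, we will calculate E = 1 − I_DA/I_D from the donor intensities with acceptor (I_DA) and without it (I_D).
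3. Using the DNase reading as the baseline, we will calculate the ten-hour intact fraction, f = (E − E_digested)/(E_initial − E_digested). Comparisons will stay within one serum lot.
4. We will select the well-folded batch with the highest f, which we expect at 15–20%. If those two are indistinguishable, we will use 20%, made with 160 µM normal and 40 µM α-thio-dNTP per base.
5. The starting concentration will be 5 nM divided by f. For provisional planning, f is about one half, which calls for 10 nM. Unmodified particles would need about twice that.
6. We will multiply concentration by volume and divide by the purified yield per reaction. At 10 nM, each assay takes 2 pmol. At 0.3–0.8 pmol per 50 µL PCR, that means three to seven reactions, before assembly and cleanup losses.

Our measured values will replace these provisional ones, since support for the optimum is limited to one geometry. FRET detects damage only near the dyes, so we will allow a margin, and we will not extend the estimate to dosing animals.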